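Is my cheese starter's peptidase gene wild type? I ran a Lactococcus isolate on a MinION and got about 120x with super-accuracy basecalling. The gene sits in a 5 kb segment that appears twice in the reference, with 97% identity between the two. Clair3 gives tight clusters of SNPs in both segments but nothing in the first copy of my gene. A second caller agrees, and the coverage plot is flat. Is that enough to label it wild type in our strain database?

Not yet. Your segments are long, alike and full of variants, which is the combination that can send even accurate reads to the wrong copy. A true SNP then appears as a mixture, and Clair3 may pass over it without warning. Most callers share that weakness, so a second vote adds little. Coverage can stay flat because each copy both loses and gains reads.

Open the pileups for both segments and compare their base fractions with a single-copy region. A site split roughly in half is a strong warning, especially when one allele belongs to the other segment.

The deciding test is to keep only reads that continue well into unique flanks, ideally both. Count them, check that the splits clear, and compare each copy's consensus with the reference. An assembly spanning both segments works too. Stubborn mixtures could mean a third copy or two strains in your starter.

Also try Medaka with the matching model. It can recover such SNPs, although that rests on little evidence, so confirm against those reads. Meanwhile, enter "unresolved" in the database.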